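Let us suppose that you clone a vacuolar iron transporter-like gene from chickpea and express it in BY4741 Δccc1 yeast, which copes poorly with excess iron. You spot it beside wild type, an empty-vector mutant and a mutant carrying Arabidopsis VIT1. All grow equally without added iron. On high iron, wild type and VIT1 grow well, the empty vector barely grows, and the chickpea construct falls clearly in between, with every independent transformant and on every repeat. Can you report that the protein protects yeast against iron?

Accept the result and report it as partial rescue. The comparison that counts is with the empty vector, and your construct wins it reproducibly, with all the controls behaving.

When would the strain worry us? It would if you saw nothing. Medicago VTL4 and VTL8 partially rescue Δccc1 in DY150 yet fail in BY4741, so a BY4741 negative needs retesting in DY150. But that is a danger of missing activity, and you have found activity. You need no second strain, so go ahead and make the figure.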